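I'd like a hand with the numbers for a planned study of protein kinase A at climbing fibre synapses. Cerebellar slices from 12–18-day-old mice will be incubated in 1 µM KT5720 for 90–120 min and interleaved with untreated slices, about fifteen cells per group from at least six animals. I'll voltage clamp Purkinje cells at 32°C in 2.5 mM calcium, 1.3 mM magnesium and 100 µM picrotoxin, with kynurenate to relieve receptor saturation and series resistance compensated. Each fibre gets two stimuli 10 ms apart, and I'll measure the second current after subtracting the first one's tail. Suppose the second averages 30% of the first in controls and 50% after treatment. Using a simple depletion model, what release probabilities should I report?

I start with a pool of vesicles, of which the first stimulus releases a fraction p. If nothing refills and the survivors keep the same release probability, the second response divided by the first is 1 − p. Ratios of 0.30 and 0.50 then give 0.70 and 0.50.

I wonder first about refilling, which would enlarge the second response and make me underestimate p. If a fraction r of the emptied sites recovers, p becomes (1 − ratio)/(1 − r). Climbing fibre depression mostly recovers over hundreds of milliseconds to seconds, with a faster calcium-dependent component taking roughly 50 to 100 ms or more. Since that component is only part of the recovery, I would roughly expect a few percent to 10% refilling in 10 ms. Even 10% only moves the estimates to 0.78 and 0.56. For refilling alone to explain the treatment effect, nearly 30% of emptied sites would have to recover within 10 ms in treated slices, against almost none in controls, which seems implausible.

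Next I ask whether current tracks release. Receptor saturation would compress the first response and inflate the ratio, as would voltage escape. Kynurenate and series resistance compensation address these directly, and subtracting the tail removes the overlap. Residual calcium might also raise release probability on the second pulse, but depletion dominates at this synapse in 2.5 mM calcium, so I regard that as a limitation on the absolute values that is unlikely to overturn the comparison.

I would report release probabilities of about 0.70 in controls and 0.50 after KT5720, a fall of 0.20, or about 29%. I would calculate 1 − ratio for each cell and describe the values as depletion-model estimates per releasable vesicle, assuming negligible refilling and unchanged release probability between pulses.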